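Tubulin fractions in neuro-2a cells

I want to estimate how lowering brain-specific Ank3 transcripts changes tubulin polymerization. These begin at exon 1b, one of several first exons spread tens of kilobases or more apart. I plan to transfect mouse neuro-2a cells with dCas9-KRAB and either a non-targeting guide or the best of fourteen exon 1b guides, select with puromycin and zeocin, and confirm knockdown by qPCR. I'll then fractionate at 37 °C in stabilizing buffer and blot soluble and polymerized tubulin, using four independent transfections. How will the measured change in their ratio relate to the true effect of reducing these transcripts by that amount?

The blot reports how tubulin partitions between extractable and sedimentable pools. Cold would depolymerize microtubules and distort that partition, but warm fractionation in stabilizing buffer addresses this. Selection and dCas9-KRAB expression are shared by both arms, so if exon 1b transcripts had no influence, the ratios should match.

A false attribution could arise if repression also reached the other Ank3 promoters. However, dCas9-KRAB acts most strongly within roughly a kilobase of a start site. Repressive chromatin can extend farther, but substantial silencing of promoters tens of kilobases away is unlikely. Assaying the other first exons in the existing cDNA would readily confirm this.

An off-target effect of the chosen guide is also possible, but it would need to land near another active promoter and silence a gene that appreciably affects microtubules. That is an unlikely coincidence, although a second effective guide would strengthen the attribution.

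The measured change should therefore approximate the true effect of that degree of exon 1b knockdown in neuro-2a cells, in both direction and size, within the precision of the blot. There is no strong reason to expect systematic inflation or masking.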